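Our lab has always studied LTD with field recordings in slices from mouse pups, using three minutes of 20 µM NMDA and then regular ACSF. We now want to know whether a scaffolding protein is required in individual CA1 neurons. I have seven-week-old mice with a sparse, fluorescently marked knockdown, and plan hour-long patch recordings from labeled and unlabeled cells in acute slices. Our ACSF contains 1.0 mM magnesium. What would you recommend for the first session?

Keep your NMDA dose, but change how the exposure ends. Washout can work for juvenile field recordings, yet at seven weeks it can leave some patched neurons depolarized beyond recovery. The likely cause is leftover agonist acting on receptors whose magnesium block has been relieved. If your knockdown affects vulnerability, comparing survivors could give you a misleading plasticity phenotype.

Have 100 µM APV ready in a separate, fully primed line. Run it for five minutes directly after the three-minute NMDA pulse, then go back to ACSF. Measure the line delays beforehand so that there is no gap at the chamber inlet. Correctly timed APV preserves LTD, whereas APV throughout induction prevents it. Also raise your magnesium to 1.3 mM and add 1 mm-free-acid-equivalent ascorbate as the sodium salt, that is, 1 mM sodium ascorbate, to all solutions.

Interleave APV-only recordings of equal length for labeled and unlabeled neurons. Support for these precautions is observational, with no separate estimate for each, so use the first sessions to note how many cells of each type regain their resting potential.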